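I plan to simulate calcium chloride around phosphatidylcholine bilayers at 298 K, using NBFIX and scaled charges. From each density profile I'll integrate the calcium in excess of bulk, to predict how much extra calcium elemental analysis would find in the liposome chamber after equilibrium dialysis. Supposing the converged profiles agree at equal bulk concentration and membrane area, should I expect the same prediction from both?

Your integral pools ions attached to the membrane with ions that are merely close by. Such pooling misleads when the total is called binding, because the neighbours get counted as bound. It may well hide a difference here: NBFIX suppresses direct contact on phosphatidylcholine, yet hydrated ions can linger at the same depth and preserve the profile. A binding comparison would need ions within 0.325 nm of phosphate or carbonyl oxygens, per lipid, against bulk concentration.

Elemental analysis of a dialysis chamber, however, counts an ion equally whether it touches a lipid or sits one water molecule away. Moving ions between those states leaves your quantity unchanged.

So yes, expect matching predictions. Subtract the bulk baseline consistently, integrate each profile across the whole interface, and compare the surface excesses as you intended.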